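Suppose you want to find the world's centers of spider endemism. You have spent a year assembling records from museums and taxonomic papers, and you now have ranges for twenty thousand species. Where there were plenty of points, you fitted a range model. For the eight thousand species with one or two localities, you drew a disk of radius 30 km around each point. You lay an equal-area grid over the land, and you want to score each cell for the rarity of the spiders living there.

The textbook score adds up one over each species' range area, A. Think about what that rewards. A collector spends a month in a valley and describes thirty spiders. They may live across the whole province, but each is credited with 2,827 km², and each counts 35 times as much as a spider covering 100,000 km². That field trip is now a hotspot.

Here is the part to remember: the correction must be far bigger than the disk. Raise every tiny range to two disks, and you still have a factor of 18.

First, then, keep all your spiders and weight them by 1/(A + c), starting with c at 60,000 km². That is about twenty disks, an area a poorly known spider might really inhabit. Your factor drops to 2.5.

Second, add the weights in each cell and take the best tenth of the land as your centers.

Third, draw that map with c at zero, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Spread the values widely, because small constants can all give the same wrong picture.

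Fourth, pick the smallest value that clears most of the disk-sized freckles while sparing small centers with good documentation. Go too high and you drift toward simply counting species. Do look at the maps, because 60,000 is a judgment call that hasn't been checked against true ranges. A regional project, or poor dispersers such as trapdoor spiders, may need less. Tell your readers which centers hinge on your choice.

Finally, compare your map with smoothed record density. Train a random forest to predict log rarity from that density, climate, elevation, realm and the rarity of a better-known group, tuning it by spatial cross-validation. Then have it predict with density at its maximum everywhere. Some centers will probably vanish despite your damping, and any that appear are candidates for your next expedition.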